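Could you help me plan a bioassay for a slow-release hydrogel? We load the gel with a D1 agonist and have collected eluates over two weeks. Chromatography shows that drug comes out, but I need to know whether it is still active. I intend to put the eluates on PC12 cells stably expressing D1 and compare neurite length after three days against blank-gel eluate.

Expect neurites even with blank eluate, which could mask your drug. These cells apparently stimulate their D1 receptors with dopamine they secrete, despite stable selection.

Expand and seed them in 10 µM haloperidol to block the receptor. Rinse it away thoroughly a day after seeding, then apply all eluates with 10 µM reserpine, keeping it present to deplete cellular dopamine. Subtract blank-eluate neurite length per cell from the drug-eluate value.

These doses rest on one line, so first confirm that blanks stay low and 10 µM SKF81297 restores growth.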